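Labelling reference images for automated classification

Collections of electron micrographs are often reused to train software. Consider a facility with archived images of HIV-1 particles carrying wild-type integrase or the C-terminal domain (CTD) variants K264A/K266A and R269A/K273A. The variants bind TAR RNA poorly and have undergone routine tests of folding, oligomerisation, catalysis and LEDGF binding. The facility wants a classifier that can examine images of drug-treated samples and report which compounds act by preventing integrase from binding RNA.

Most people would first label the mutant images "RNA-binding defect" and start training. That label assumes a selectivity the controls cannot establish. The Rpt1 domain of host INI1/SMARCB1 requires the same CTD residues as TAR, and both double mutants impair the two interactions about equally. LEDGF binds elsewhere and gives no warning. Keep the routine controls, but test the label as follows.

First, purify His-SUMO-tagged INI1 residues 183–304. The 183–265 fragment contains Rpt1 but binds poorly.

Second, run parallel Alpha assays of GST-CTD with this protein and with biotinylated TAR, choosing subsaturating concentrations from wild-type titrations. Use about 100 mM NaCl, as 500 mM weakens RNA binding while sparing INI1 binding.

Third, compute retained binding for each partner as (mutant − background)/(wild type − background). Include W235F, which binds both, and W235E, which loses both.

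Fourth, compete each partner against the other on wild-type CTD and fit four-parameter dose-response curves. Expect similar IC50 values and little competition from an unrelated stem-loop. These values depend on the assay and are not affinities.

Fifth, confirm with full-length integrase by pull-down or co-immunoprecipitation. INI1 loss has cellular support for R269A/K273A, but only isolated-domain support for K264A/K266A. Later, immunoblot equal amounts of virions for INI1, whose incorporation is lost with W235E and R228A.

A mutant earns the RNA label only if it loses RNA binding while INI1 binding remains near wild type, judged against replicate variation and W235F. Expect neither double mutant to qualify. None of the tested substitutions separates the functions, and removing INI1 is no shortcut because it impairs particle production. Further partners also remain possible, since W235E weakens SAP18 binding too.

The images are still useful under the label "abnormal core, shared CTD surface disrupted". The classifier can then flag compounds that produce similar morphology, but assigning their action to RNA binding requires independent evidence.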